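# TRPV1 deletion nearly abolishes TRPA1-mediated SNAP responses that acute blockade largely spares

When imaging calcium in knockout sensory neurons, it is natural to expect each deletion to remove only its own channel's responses. In unsensitized mouse dorsal root ganglion cultures grown with NGF and GDNF, the nitric oxide donor SNAP evokes fast responses through TRPV1 and slow responses through TRPA1. Acute TRPV1 blockade largely spares the slow responses, yet deleting TRPV1 nearly abolishes both. Slow SNAP responders fall from about a quarter of neurons to double knockout levels, so imaging more cells may only collect background.

Mustard oil at 0.5 mM still activates many TRPV1 knockout neurons, so this control misses the deficit. The loss runs one way, as TRPA1 deletion largely spares fast responses.

Ongoing TRPV1 activity may maintain TRPA1 expression or function, but this isn't established, and calcium entering through incompletely blocked TRPV1 could instead prime TRPA1 acutely.

Agonist weakness does not predict the collapse. Many TRPV1 knockout neurons respond to hemin or 10 mM lidocaine, although lidocaine responses are smaller. In sensitized mice, pain behavior evoked by nitric oxide donors falls only when both channels are deleted. Don't assume either outcome for other agonists, chronic blockade or knockdown.

1. Apply 3 mM SNAP for five minutes, and separate fast from slow onset at about one minute.

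2. Pair knockouts with acute blockade in wildtype cells. Apply 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1, starting three minutes before the agonist. Expect BCTC to preserve about two thirds of slow SNAP responders and AP-18 to remove nearly all.

3. Results differ between labs using different agonists, so check for the collapse in your own cells, even with SNAP. Pilot your agonist in wildtype, BCTC-treated wildtype and TRPV1 knockout cultures, measuring amplitude as well as responder counts. Confirm that BCTC fully blocks capsaicin responses and that adding AP-18 reduces the remaining agonist response to double knockout levels.

4. To obtain slow SNAP responses without TRPV1, a ten-minute pretreatment with 100 µM forskolin and 50 µM m-3M3FBS works. Expect roughly a tenth of neurons to respond, even with only one TRPA1 copy. Include vehicle-treated cells of the same genotype and pretreated double knockouts. Recovery shows that TRPA1 can respond without TRPV1, but does not explain the original loss.

5. Read the knockout in the usual way when deletion and blockade agree on both amplitude and counts. When deletion removes a response that blockade spares, do not assign that response to TRPV1 from the knockout alone.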